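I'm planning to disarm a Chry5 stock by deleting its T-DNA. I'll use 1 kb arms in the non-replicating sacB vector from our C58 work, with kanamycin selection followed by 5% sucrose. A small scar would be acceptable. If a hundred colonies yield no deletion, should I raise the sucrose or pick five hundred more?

Both options act after a step that you haven't verified. Selection can only recover events that have occurred, and a short-lived donor may vanish without ever recombining. Chry5 can give no crossovers with suicide vectors that work elsewhere, and nobody knows why. Native kanamycin resistance can also imitate integration, so you could spend weeks screening unchanged cells.

Plate untransformed cells to check your markers, and test the junctions by PCR. If there are no integrants, rebuild on a replicating, borderless pVS1 backbone carrying sacB, a resistance gene and eforRed. Between the arms, place spectinomycin resistance and sfGFP, flanked by FRT sites. Select on 100 µg/mL spectinomycin, grow eight colonies separately overnight without antibiotics, and plate on M9 with spectinomycin and 10% sucrose. Keep green colonies lacking red, confirm them with primers outside both arms, and remove the cassette with Flp.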